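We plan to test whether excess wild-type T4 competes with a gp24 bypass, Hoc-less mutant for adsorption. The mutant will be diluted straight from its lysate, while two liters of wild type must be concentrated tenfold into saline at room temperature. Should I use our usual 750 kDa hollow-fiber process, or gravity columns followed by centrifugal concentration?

An altered capsid and a pump in one plan give me pause, because a part that seems expendable at rest can become necessary under load. T4 lacking both gp24 and Hoc can lose infectivity in hollow fiber, possibly for want of bracing, so wild-type figures overstate its yield.

For that to happen, though, the weakened particles have to experience the flow. Yours go straight from lysate to assay. Only wild type enters the cartridge, and hollow fiber is a reasonable method for it.

Use your usual process. Two liters would take many column runs and dilute a stock that you want concentrated. Exchange into saline, bring it to 200 mL and titer as normal.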